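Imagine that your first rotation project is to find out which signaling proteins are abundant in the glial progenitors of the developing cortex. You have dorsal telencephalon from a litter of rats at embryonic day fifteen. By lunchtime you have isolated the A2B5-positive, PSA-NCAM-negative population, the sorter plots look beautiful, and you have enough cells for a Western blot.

Blot that tube and you will mostly be studying neurons. Nearly eighty percent of those cells are postmitotic neurons wearing the very markers you selected, so stricter sorting gets you nowhere. What does differ? Neurons attach less firmly and fare badly in progenitor medium. So give the cells about seven days on fibronectin and laminin, in defined, serum-free medium with ten nanograms per milliliter of bFGF. Passage twice, discarding the floaters. The evidence is slim, so check for yourself that βIII-tubulin staining has disappeared. Then run your blot, and call the cells culture-expanded.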